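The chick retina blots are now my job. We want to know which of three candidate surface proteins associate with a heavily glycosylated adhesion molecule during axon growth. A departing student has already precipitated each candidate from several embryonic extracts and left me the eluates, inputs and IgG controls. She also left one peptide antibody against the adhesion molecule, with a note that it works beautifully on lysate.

Working on lysate only means that it sees some of the molecules. A candidate might bind a differently glycosylated form that it misses, and I would wrongly discard that partner. That is only a possibility here, so I'll test it. I need two antibodies to widely spaced epitopes clear of predicted sugar sites, each on its own blot of every eluate, alongside input and IgG. Repeatable signals above IgG from both will mean association, even if her antibody disagrees. I'll accept a negative only with good bait recovery and nothing from any probe.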